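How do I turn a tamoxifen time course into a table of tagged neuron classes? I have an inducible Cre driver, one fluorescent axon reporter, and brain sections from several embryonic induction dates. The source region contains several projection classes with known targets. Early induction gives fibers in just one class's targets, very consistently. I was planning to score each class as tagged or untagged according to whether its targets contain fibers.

You can score a class as untagged only after showing that your reporter would have displayed it. A reporter that expresses poorly in one class leaves its targets empty in every animal, however efficiently the driver captures it. In the olfactory bulb, for example, TRE-tdTomato-sypGFP barely reveals main bulb mitral axons, making mixed early-born neurons look accessory-specific.

Work through these steps, giving priority to the second and third.

1. Map recombination at each induction date with a broadly expressed, directly Cre-dependent nuclear reporter, such as Tau-mGFP-nLacZ.
2. Choose the date when the apparently missing class is most abundantly tagged, and test each axon reporter there. If that class's axons are still invisible, their absence on other dates tells you nothing.
3. Repeat the tracing with a reporter at another locus. Hold drivers, tamoxifen dose and timing constant so that differences can be assigned to the reporter.
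4. Count each subtype with each reporter. Calculate density as labeled cells divided by layer length, and composition as subtype count divided by all labeled cells. You need both because a small, densely labeled structure may supply only a modest share of the total.
5. Trust the patterns the reporters share. Where they differ, accept projections traceable to labeled source neurons and regard the negative result as a likely detection failure. Inspect targets for labeled resident neurons, whose processes can resemble incoming axons.

Your second reporter may have biases too. Membrane GFP can yield fewer countable cells, probably because bright fibers conceal faint somata. Evidence on the size of these biases is limited and supplies no correction factor, so compare them in your own material.

Your restricted pattern may prove real, and extra crosses matter less if the reporter is already validated in the classes you want to exclude. Otherwise, label the table "Axons detected with this reporter" and state that additional classes may have been tagged.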